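A formulator naturally assumes that a film holding more drug will deliver at least as much. With nanoparticles of a poorly soluble drug in a persistent gel, delivery can actually drop, probably through precipitation within the gel.

A toxicologist similarly expects more extract to do more harm. Yet an ethanolic plant extract can make cells leak at low doses and appear harmless at high ones, possibly because the damaging constituents fall out of solution. Both responses reverse at high loading.

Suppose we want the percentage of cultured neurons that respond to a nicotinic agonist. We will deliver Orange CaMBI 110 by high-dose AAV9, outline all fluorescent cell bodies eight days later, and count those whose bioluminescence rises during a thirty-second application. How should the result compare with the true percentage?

Prolonged production makes this another heavily loaded system, where much of what is present may be unavailable. The sensor corresponds to the drug or extract, and the cytoplasm to the gel or medium. Cells with disabled sensor would enter the denominator but never the numerator, making sensitive neurons seem rare.

Expect an underestimate, because overexpressed Orange CaMBI 110 forms puncta in cells that keep their fluorescence but lose most bioluminescence and their response. Run the survey on day 4, ahead of the extensive aggregation that limited evidence places at day 5. Remove punctate cells by appearance before scoring, report their share, and finish with 30 mM potassium, which should brighten those retained.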